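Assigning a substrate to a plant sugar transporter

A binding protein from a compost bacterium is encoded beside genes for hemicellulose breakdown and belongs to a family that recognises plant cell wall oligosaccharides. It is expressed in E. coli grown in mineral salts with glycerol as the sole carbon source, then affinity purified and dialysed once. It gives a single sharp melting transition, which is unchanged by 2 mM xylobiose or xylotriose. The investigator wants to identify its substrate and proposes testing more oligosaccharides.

Before widening a screen, consider whether the protein could have met its ligand during production. Binding proteins can retain compounds supplied by the host or medium, such as amino acids and common sugars, and then fail to respond to their true ligand. Those cases call for about four successive dialyses and a repeat of the original panel.

Here the culture contained only salts and glycerol as nutrients, and E. coli does not make hemicellulose oligosaccharides. There was no source of the predicted ligands. The two negative results can be read in the ordinary way, and the investigator should proceed with the existing preparation.

1. Assemble a panel covering the whole predicted class, including fragments of mannan, xyloglucan and substituted xylan in several chain lengths. Annotations predict classes more reliably than individual compounds.
2. Dissolve the compounds in the protein's buffer and check the pH, especially for acidic sugars.
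3. Prepare replicate wells containing 20–40 µM protein, reporter dye and 1–2 mM compound. Include controls without compound and without protein.
4. Heat at about 1 °C per minute and locate each transition midpoint. Calculate the shift as the melting temperature with compound minus the melting temperature in buffer.
5. Select compounds giving shifts of about 2 °C or more. Avoid ranking their affinities by these values, because a small shift can accompany tight binding and a large one can accompany no detectable binding heat.
6. Titrate the hits and their close relatives by isothermal titration calorimetry, using matched buffers and accurate concentrations. Fit the dissociation constant and stoichiometry, expecting one ligand per protein.
7. Report confirmed ligands with their affinities, and describe the remaining compounds as producing no stabilisation at the concentration tested.

If the entire class is negative, move to other classes. The question of retained ligand becomes relevant again only if the search turns to compounds that the host or medium could have supplied.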